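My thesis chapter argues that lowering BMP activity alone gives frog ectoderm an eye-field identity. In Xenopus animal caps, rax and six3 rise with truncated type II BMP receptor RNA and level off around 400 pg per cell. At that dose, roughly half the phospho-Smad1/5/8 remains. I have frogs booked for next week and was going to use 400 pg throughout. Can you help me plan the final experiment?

Let phospho-Smad2 decide your maximum dose. Even with BMP half active, this receptor can suppress Activin/Nodal, which further favors retinal fate, so your plateau may reflect both pathways.

Run twofold dilutions from 400 pg to 25 pg. At stage 15, express phospho-Smad1/5/8 and phospho-Smad2, each corrected for loading, as fractions of uninjected values. Use the best BMP inhibition that leaves Smad2 activity in the control range. Should no such dose exist, replace the reagent or argue for dual inhibition. Published results conflict, so confirm the pattern across your own clutches.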